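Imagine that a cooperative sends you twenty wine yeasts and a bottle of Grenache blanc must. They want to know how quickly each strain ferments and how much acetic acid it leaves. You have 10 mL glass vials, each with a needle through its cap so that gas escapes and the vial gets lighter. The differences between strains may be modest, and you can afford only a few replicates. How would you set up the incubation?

Put five millilitres in each vial and let it sit. Many of you will have reached for the shaker, because you were taught that mixed cultures behave alike. At this scale they behave less alike, and oxygen uptake is the probable reason. Your modest strain differences can vanish into that noise.

Now consider what happens to acetic acid. Shake five millilitres and it usually goes down. Shake three and the direction reverses, so that acetic acid, together with acetaldehyde, ends up far higher than a winemaker would expect. Would the average CO2 curve alert you? It would not, since either fill can follow the curve of a much larger shaken reactor.

You therefore judge a setup by its scatter and its chemistry. Do that at your own bench, because laboratories have not all reached the same answer. Give four strains six replicates in each condition. Within each strain, divide every trait's standard deviation by its mean, and average across strains. Make one total for kinetics and another for metabolites. Choose the condition with low totals and wine-like concentrations.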